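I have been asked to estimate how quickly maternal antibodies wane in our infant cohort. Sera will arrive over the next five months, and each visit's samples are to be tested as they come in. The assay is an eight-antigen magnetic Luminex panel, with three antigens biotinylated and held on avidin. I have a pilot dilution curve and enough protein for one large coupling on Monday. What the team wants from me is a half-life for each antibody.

A half-life comes from change over time, and here the infants and beads would age together. If I refrigerate the batch, less stable antigens, especially the biotinylated three, could gain or lose signal, which I would mistake for slower or faster waning. One correction per plate cannot undo movement in both directions.

So on Monday, straight after blocking, I will freeze single-run aliquots in the dark at −80°C. Coupled beads tolerate one thaw in PBS, pH 7.4, with 0.1% BSA, 0.02% Tween-20 and 0.05% azide. Each plate needs 96 × 500 × 1.25 = 60,000 beads per region.

On Tuesday I will compare thawed beads with a refrigerated set, using triplicate dilutions of positive serum. I want overlapping curves and a coefficient of variation under about 10%. Any antigen that fails will need small, fresh couplings.

I will never refreeze leftovers. The six-month frozen limit rests only on working practice, so I will chart freshly thawed control serum on every plate, antigen by antigen, before fitting any decay curves.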